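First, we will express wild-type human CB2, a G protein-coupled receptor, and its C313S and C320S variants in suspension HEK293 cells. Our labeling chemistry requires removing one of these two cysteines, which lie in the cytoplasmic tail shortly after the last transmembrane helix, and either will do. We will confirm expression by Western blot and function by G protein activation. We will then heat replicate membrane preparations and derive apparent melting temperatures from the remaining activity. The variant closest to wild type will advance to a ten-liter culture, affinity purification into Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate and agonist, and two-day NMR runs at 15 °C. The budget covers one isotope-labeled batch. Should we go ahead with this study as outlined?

Cysteine to serine is a small change, and both positions lie outside the helical bundle, so neither should disturb the ligand pocket or a structural disulfide. Any serious loss of expression or coupling would appear in our blot and activation assay. Unequal expression should not distort the melting temperatures much either, since each curve is relative to its own unheated activity.

Their location raises another issue, however. Cysteines just beyond the last transmembrane helix are common palmitoylation sites in these receptors, and HEK293 cells can make that modification. Serine could therefore remove a lipid anchor, or a hydrophobic contact, that holds helix eight in place. We do not know that the two positions contribute equally.

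Would heating membranes reveal that difference? There, the amphipathic helix lies against a continuous bilayer, which also supports the whole bundle and may compensate for a lost anchor. Both variants could melt within error of wild type, leaving us to choose on noise. In Façade-TEG, that support is replaced by a small assembly of rigid steroid molecules, and the same loss could cost much more. Cholesteryl hemisuccinate and agonist should help both variants, but need not make them equally stable. Our selection could thus be accurate for membranes and wrong for the NMR sample.

Running at 15 °C slows unfolding, which is reassuring, but inactivation in detergent is usually irreversible and accumulates through purification and two days of acquisition. A membrane melting temperature cannot give us that rate. I am fairly sure the screen leaves this gap, although I cannot predict which variant, if either, will suffer.

With only one labeled batch, we should change the selection step before scaling up. Let us purify small unlabeled amounts of wild type and both variants into the exact NMR mixture, then compare the active fraction remaining after heating and after 48 hours at 15 °C. The ten liters should go to the variant that survives best there.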